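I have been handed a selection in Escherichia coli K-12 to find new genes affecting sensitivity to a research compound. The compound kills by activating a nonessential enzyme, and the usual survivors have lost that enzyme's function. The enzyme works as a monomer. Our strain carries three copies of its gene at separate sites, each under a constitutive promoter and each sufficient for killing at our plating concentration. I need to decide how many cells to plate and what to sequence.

The enzyme is a monomer, so a damaged molecule has no partners to disable. I would worry if it formed oligomers, because faulty subunits from one copy, especially a strongly drug-induced one, can capture normal subunits and leave resistance as common as before. Here, losing one copy leaves two that still kill the cell.

I can therefore expect the familiar mutants to be masked. I will plate large populations from independent cultures, include the single-copy parent as a control, restreak the survivors, and send confirmed resistant isolates for genome sequencing as usual.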